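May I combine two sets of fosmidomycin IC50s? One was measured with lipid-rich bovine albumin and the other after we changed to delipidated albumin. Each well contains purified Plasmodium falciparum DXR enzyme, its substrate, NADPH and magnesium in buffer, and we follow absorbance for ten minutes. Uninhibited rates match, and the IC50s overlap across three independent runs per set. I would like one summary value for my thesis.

Yes, you can combine them. Lipid source matters in living parasites, which bypass fosmidomycin by salvaging prenols, probably geranylgeraniol. There, delipidating 10% plasma lowers the IC50 roughly threefold, and neither that medium nor lipid-rich albumin excludes salvage. Your wells contain purified enzyme, with no machinery to salvage anything, and you measure its reaction directly.

Fit initial rates against inhibitor concentration for each run as usual. Report the geometric mean IC50 with its confidence interval, and state the substrate concentration and both albumin preparations.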